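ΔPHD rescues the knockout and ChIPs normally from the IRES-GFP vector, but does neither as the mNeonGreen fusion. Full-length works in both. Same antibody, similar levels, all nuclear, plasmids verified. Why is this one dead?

My best bet is that the tag hinders a second chromatin contact. Full-length protein can still hold on through its PHD, and untagged ΔPHD through the other contact, but the ΔPHD fusion has neither. There are three possibilities to separate:

1. The tag masks a DNA- or partner-binding surface in both fusions, and the PHD compensates. Move mNeonGreen to the other terminus.
2. The deletion removes a spacer, pulling mNeonGreen against an essential domain. This becomes the favourite if the PHD lies near the tagged end. Add a flexible linker of 20 to 30 residues.
3. The fusion misfolds locally around the deletion, which can leave levels and localisation normal. Redraw the boundaries using a predicted structure.

The most informative test is a PHD binding-pocket mutation in the full-length fusion, sparing the zinc ligands. If that also dies, yet works from IRES-GFP, the tag has made the protein dependent on its PHD. If it works, suspect spacing or folding. Build the opposite-end and long-linker ΔPHD fusions alongside it, and compare rescue and ChIP-qPCR at a few strong sites.

If neither recovers, use the IRES construct for function and immunofluorescence for imaging. Before calling the PHD dispensable, check that untagged ΔPHD rescues at near-endogenous levels by sorting low-GFP cells, since overexpression can hide weaker binding.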